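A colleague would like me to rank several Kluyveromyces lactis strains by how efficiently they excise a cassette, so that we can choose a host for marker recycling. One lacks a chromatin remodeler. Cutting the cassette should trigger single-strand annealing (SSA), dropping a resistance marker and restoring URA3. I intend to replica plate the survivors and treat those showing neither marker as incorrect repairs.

The remodeler mutant catches my eye. In fission yeast fft3Δ with an HO-cut LEU2 reporter, most or all double negatives contain the SSA product. My yeast and cassette differ, but I should check before penalizing correct excisions.

I'll purify 10–20 double negatives per host off nonselective plates and sequence URA3 and the cut region, with parental and Ura+ controls. Restored URA3 minus the intervening DNA means SSA. Assuming representative clones, I'll credit that fraction of the double negatives to SSA. I'll rank on plates alone only where the junctions agree.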